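# Cholesteryl hemisuccinate and the cytoplasmic domain of human P2X7

When purifying full-length human P2X7 for cryo-EM, it is natural to copy a rodent protocol. Mouse P2X7 gives a complete map after extraction in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). Unlike the mouse and rat receptors, however, human P2X7 solubilized and purified at low CHS can give maps with weak cytoplasmic density. Human particles can split into two 3D classes with nearly identical extracellular and transmembrane domains. Only one has density for the cytoplasmic cap, C-cys anchor and ballast.

The link to CHS is less certain than the split itself. One unproven explanation is that CHS stiffens the micelle and stabilizes the palmitoyl groups that anchor the cap, although the human domain could instead be intrinsically more mobile.

Extraction in 40 mM DDM with about 17 mM CHS Tris salt works for wild-type human P2X7. It gives maps that include the cytoplasmic domain in both the apo closed and ATP-bound open states. That is about twice the CHS of the mouse recipe, and roughly 2:1 DDM to CHS by weight, so standard 5:1 or 10:1 premixes supply much less. Don't assume that 17 mM is the minimum or the optimum, or that 8 mM fails.

The extra CHS goes in only at extraction, and the other buffers are the same as for mouse. Homogenize membranes in Tris-buffered saline with 15% glycerol before solubilizing. Affinity purify in Tris-buffered saline at pH 8.0 with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Run size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, without CHS.

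Prepared this way, the apo human receptor shows two CHS molecules per subunit beside the transmembrane helices in the outer leaflet. The open state shows none and still has its cytoplasmic domain, so don't judge a preparation by visible CHS.

The usual 8 mM remains suitable for mouse P2X7. Don't assume that the higher amount carries over to human variants, other proteins, other detergents or nanodiscs.

If a human map has weak cytoplasmic density, run 3D classification focused on that region and check for proteolysis on a gel. If enough particles are complete, refine them and keep your recipe.

For a new human P2X7 preparation, or when intact protein gives too few complete particles at lower CHS, start with 40 mM DDM and about 17 mM CHS.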